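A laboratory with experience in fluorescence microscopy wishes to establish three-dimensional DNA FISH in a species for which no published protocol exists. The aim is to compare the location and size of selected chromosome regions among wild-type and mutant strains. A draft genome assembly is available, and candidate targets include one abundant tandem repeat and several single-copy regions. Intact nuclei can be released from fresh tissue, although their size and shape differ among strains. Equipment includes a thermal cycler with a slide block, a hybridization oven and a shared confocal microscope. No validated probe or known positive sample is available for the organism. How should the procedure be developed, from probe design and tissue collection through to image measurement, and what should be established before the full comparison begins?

Develop the method on the tandem repeat in wild type and mutants together, then use it as the positive control for single-copy targets. Its brightness makes it easier to distinguish failed preparation from a weak probe.

Order a directly labelled oligonucleotide against the repeat consensus. For each single-copy region, design roughly 1,000 to 2,000 oligonucleotides across 100 to 200 kb. Screen them against raw reads as well as the assembly, since drafts collapse repeats, and confirm that the targets are intact in every strain. Nick-translated, repeat-free PCR products are a cheaper but dimmer alternative.

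Collect tissue at a matched stage and time of day. Fix immediately for a constant 10 to 20 minutes, comparing 0.1, 0.3, 1 and 4% formaldehyde in every strain. Fixation that suits wild type can abolish even a repeat signal in a mutant, possibly by hindering probe access. As little as 0.1% may be needed, but the right level depends on species and probe, so choose one concentration giving comparable detection and intact nuclei in all strains.

Release the nuclei and attach them to coated coverslips without drying. Embed them in thin polyacrylamide if they flatten. Permeabilize in 0.5% Triton for 15 minutes and treat with RNase. Denature with probe in 50% formamide, 2x SSC and 10% dextran sulfate, comparing 75, 80 and 85°C for 3 minutes. Hybridize overnight at 37°C and wash in 2x SSC, starting at 42°C and increasing toward 60°C if background persists. Keep the mildest conditions that work, adding brief HCl or pepsin treatment if access is poor. If one strain is blank, probe its chromosome spreads fixed in 3:1 ethanol and acetic acid. A signal there points to the nuclear preparation.

Include no-probe controls, and validate each single-copy region by labelling its halves in different colours, which should give adjacent or overlapping spots. Acquire unsaturated stacks at about 80 nm pixels and 200 nm steps, correcting chromatic shift with multicolour beads. Measure nuclear volume, signal volume and distance to the nuclear edge, comparing positions with random points in the same nucleus to account for shape. Small spots mostly reflect optical blur, so distances between flanking probes measure compaction better.

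Before the comparison, establish each strain's ploidy, the expected spot number in roughly 85% of its nuclei, preserved nuclear dimensions after FISH, and agreement between runs. Then fix the analysis settings and process strains together, blinded, starting with three independent samples of about 50 nuclei each. Treat the sample as the statistical replicate, and report detection rates by strain.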